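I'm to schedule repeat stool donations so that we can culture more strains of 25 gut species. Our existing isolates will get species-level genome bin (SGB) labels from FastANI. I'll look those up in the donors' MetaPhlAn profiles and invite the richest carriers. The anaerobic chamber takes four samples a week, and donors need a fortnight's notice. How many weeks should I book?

The calendar depends on the donor list, and that depends on looking up a name from one classifier in the output of another. Classifiers that weigh different evidence can disagree about an organism, and do so every time they meet it.

My labels reflect whole-genome similarity, whereas the profiles reflect marker genes. If they part company for a target, I'll either find no carriers and drop it, or spend chamber weeks on people rich in something else.

An entire bin can be reported under another SGB even with matching database releases, so the booking has to wait for a check. I'll simulate reads separately from three to five genomes in every bin, an untested but reasonable start, and from all that fail the FastANI cutoff. I'll use tenfold coverage and our read length, then profile with the donors' software version, database and settings. Where a bin consistently returns another label, I'll adopt it. Mixed bins get every member tested, and the failures take whatever SGB the profiler assigns. Then I can rank donors on the corrected labels and book one week for every four.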